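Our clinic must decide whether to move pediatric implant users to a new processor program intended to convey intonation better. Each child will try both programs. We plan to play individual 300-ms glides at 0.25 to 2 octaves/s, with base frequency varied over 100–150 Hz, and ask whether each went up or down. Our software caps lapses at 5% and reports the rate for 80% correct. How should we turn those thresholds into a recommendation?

Those thresholds could favor the wrong program. Children partly equate high with "up", however you vary the base, so a program that changes how high things sound could shift scores without conveying glides better.

Replace the question with a comparison. Play a randomly rising or falling model sound, followed by a repeat and a reversal in shuffled order, and ask which one changed. Give all three identical frequency limits, drawing a fresh base between trials.

Your sweeps are also too gentle, since implanted children typically need around 2.5 octaves/s. Double rates from 0.17 to 11, starting with ten trials per rate and direction, and counterbalance program order.

Many children level off far below perfect, so replace the cap with a Gaussian lapse prior of 0 ± 30%. Fit a Weibull function per target direction and find where the two accuracies, converted to z scores, total 0.77. Support for these values is modest, so inspect each direction's accuracy across rates and bases.

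Base the recommendation on within-child differences in log threshold and their confidence interval, counting unmeasurable cases under each program. Confirm any advantage with spoken intonation.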